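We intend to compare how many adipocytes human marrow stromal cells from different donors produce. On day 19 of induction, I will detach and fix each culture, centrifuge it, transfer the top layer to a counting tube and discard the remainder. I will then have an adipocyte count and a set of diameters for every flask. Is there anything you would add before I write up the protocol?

Look at the remainder before discarding it. Human marrow stromal cultures do yield floating adipocytes, but cultured adipocytes can also pellet, and a top layer may not contain your whole yield.

For each donor, spin a small sample and examine the surface, supernatant and pellet for nucleated, lipid-rich cells, judging maturity by size and droplets together. Compare numbers and diameters with a well-mixed portion that was never spun to reveal losses. Then harvest and wash the floating layer, and keep and count any other fraction that holds adipocytes.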